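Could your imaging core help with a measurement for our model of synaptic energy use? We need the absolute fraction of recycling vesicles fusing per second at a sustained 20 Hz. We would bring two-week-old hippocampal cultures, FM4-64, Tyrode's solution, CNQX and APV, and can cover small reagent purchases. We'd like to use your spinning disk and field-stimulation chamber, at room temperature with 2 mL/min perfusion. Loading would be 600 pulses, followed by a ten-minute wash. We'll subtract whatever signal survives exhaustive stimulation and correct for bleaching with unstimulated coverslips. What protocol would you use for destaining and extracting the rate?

Consider a dye molecule in a vesicle that has just fused. It is still dissolved in membrane and still fluorescent. To register as release, it must leave that membrane and escape the narrow spaces around the synapse before being retrieved. Perfusion at 2 mL/min clears the bath but barely stirs those spaces, so the molecule can rebind and be taken up again, though labs report mixed results on whether this measurably slows destaining. The destaining constant is therefore approximately the fusion rate multiplied by the probability of dye escape per fusion. A clean exponential could still underestimate the absolute rate, and the energy cost with it.

Subtracting the final residue cannot repair this, because dye that escapes only after several fusions still counts as releasable. Unstimulated coverslips reasonably handle bleaching, CNQX and APV suppress recurrent excitation, and the ten-minute wash removes much of the surface stain. None ensures escape during stimulation. A soluble scavenger such as ADVASEP-7 addresses rebinding for a small purchase.

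Load with 10 µM FM4-64 and 600 pulses at 10 Hz, leaving dye present for another minute to capture late endocytosis. Wash, then perfuse 1 mM ADVASEP-7 with the blockers throughout baseline and destaining, treating the bleaching coverslips identically. Image at 1 to 2 Hz for thirty seconds of baseline and ninety seconds at 20 Hz, then exhaust the pool. Normalise each bouton's corrected signal to its releasable fluorescence.

As stimulation continues, emptied vesicles return and fuse invisibly, so the raw slope falls even if fusion persists. Fit the logarithm of remaining fluorescence after the first few seconds, while signal is still ample. Its negative slope estimates the sustained fraction per second, assuming labelled and recycled vesicles are equally available.

Run this protocol with the scavenger, comparing 1 and 2 mM on sister coverslips. If the rates agree, use that value as the room-temperature estimate, conditional on fusions lasting long enough to release their dye. If the rate still rises, enter the higher value in the model as a lower bound.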